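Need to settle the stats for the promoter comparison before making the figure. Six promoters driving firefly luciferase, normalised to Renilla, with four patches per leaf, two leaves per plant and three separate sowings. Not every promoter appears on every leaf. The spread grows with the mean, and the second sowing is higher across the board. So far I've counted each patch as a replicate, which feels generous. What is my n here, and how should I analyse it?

Your n is the number of plants carrying each promoter, across three independent experiments. Patches and leaves are subsamples, so counting them as independent overstates your precision.

Analyse log2(firefly/Renilla), which should even out the spread, using a mixed model. In R with lmerTest, use log_ratio ~ promoter + sowing + (1|plant/leaf), with unique plant IDs. Sowing absorbs the higher second batch, and missing combinations are fine provided shared promoters link the leaves. Check the residuals, then get Tukey-adjusted comparisons from emmeans.

Plot plant means coloured by sowing on a log axis, overlay model estimates with 95% confidence intervals, and report fold changes. If promoter differences vary between sowings, add (1|sowing:promoter) or, more simply, analyse the eighteen promoter-by-sowing means with sowing as a block, giving n = 3.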